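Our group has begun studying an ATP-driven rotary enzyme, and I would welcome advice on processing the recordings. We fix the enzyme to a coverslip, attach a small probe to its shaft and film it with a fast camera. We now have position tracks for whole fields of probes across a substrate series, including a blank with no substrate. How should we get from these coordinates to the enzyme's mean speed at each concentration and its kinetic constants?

Judge each probe by whether its motion has a preferred direction, and read its speed from the same frequency analysis. A visible ring is a poor entry requirement: it can exclude most rotors and leave a slow minority. The resulting saturation curve may fit beautifully and give a sensible Km while its plateau is too low. Nor can you just unwrap angles for everything, since noisy tracks appear to cross their centers and drop revolutions.

Begin with every track, blank included, removing only those that switch probes and doublets identified by brightness or orbit radius. Form z = x + iy and take its two-sided power spectrum. Write F for forward power and R for backward power. Random jiggling adds equally to each on average, so S = sum(F − R)/sum(F + R) measures directed rotation. Sum from the smaller of 10 Hz and 5% of the usual rotation rate up to half the frame rate.

Next, handle pauses by fitting a robust piecewise trend to the angle and keeping the longest interval above one-third of that probe's top speed. Fit a Gaussian to F − R for the interval, and take its center as turns per second.

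As a first pass, admit probes whose S reaches 0.15 overall and 0.2 during spinning, and whose Gaussian accounts for at least 80% of the difference area. Graph S against apparent angular speed. The blank should scatter symmetrically around zero, with substrate adding a tail on one side. Raise the thresholds until the blank yields almost nothing, and estimate false positives with mirrored thresholds. Then average admitted speeds by concentration and fit Michaelis-Menten kinetics.

To validate, identify clean probes with no more than 2% of positions within one-third of the fitted radius. Angle and spectral speeds should agree for these. Any gap between their spectral speeds and those of other rotors shows your selection effect, whose size cannot be assumed in advance.

All this requires sustained, mostly one-way turning well below half the frame rate.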